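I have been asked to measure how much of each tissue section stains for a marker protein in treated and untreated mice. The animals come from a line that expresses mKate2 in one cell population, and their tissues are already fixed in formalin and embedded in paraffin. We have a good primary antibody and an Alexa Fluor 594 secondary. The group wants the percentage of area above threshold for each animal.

What will be glowing before I add anything? I would like to think processing has destroyed the mKate2, but it can stay fluorescent through formalin, paraffin and dewaxing, with no retrieval or antibody needed. Texas Red filters collect it along with Alexa Fluor 594. My threshold would count the stain plus every bright reporter cell outside it, which could multiply the answer several times if those cells are abundant.

So the choice of secondary has to wait. I will dewax and rehydrate one reporter section, mount it with only DAPI, and photograph every channel I might use. Reporter-negative tissue, matched for treatment and processing, gets the same exposure and display settings. Extra filled cell bodies in the expected places would mean surviving mKate2.

I expect to order Alexa Fluor 647 and excite near 640 nm. My threshold must leave the reporter-only section almost empty in that channel, and I will check antibody specificity on reporter-negative tissue. The evidence for survival is only qualitative, so my own slides must tell me how bright it is here.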